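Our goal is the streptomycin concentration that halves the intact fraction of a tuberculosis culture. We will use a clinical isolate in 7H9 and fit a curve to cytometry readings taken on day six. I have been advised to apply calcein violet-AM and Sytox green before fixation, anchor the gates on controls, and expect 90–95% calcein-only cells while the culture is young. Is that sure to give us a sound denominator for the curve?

It is not guaranteed for your isolate. Young chemostat-derived H37Rv in shaken CMM Mod2 does read 90–95%, so adopt that provisionally.

The calculation follows from how the signals arise. Esterases generate trapped calcein, whereas Sytox needs a compromised membrane. Intact, active cells are therefore calcein-only, and both stains probably survive subsequent fixation well. Unstained cells thus locate the calcein threshold, stained young cells the live Sytox limit, and stained heat-killed cells the dead region.

Write the calcein-only fraction at concentration c and age t as F(c,t) = B(t) × R(c,t), where B is the untreated fraction and R is the relative response. In those H37Rv cultures, B falls after about four days as cells turn double-positive. Dividing by an early baseline would charge that decline to streptomycin. Hence R(c,6) = F(c,6)/F(0,6).

First run young cells, killed cells and an equal blend, expecting roughly 90%, nearly none and 50% live. Resolve discrepancies by examining gates, age, dye freshness and clumps. Then fit the concentration giving R = 0.5 against day-six untreated flasks, and plate each dose to measure culturability.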